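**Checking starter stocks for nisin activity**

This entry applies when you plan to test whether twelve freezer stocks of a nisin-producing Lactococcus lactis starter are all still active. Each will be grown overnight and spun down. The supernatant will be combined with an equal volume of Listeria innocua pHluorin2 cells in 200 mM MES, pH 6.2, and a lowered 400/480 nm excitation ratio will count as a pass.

**What can go wrong:** Spent lactococcal medium is rich in lactate and may be at pH 4–4.5. Such supernatant can weaken this sensor's fluorescence and flatten both excitation peaks, even with 200 mM MES in the cell suspension. The software still calculates a ratio, so a stock could be passed or rejected on a number that does not reflect membrane integrity.

**Prevention:** Before the supernatants touch the cells, adjust each to pH 6.2 with 1 M NaOH. This is the step that matters most, because it retains both peaks and lets you see the damage.

**Detection:** Measure 520 nm emission with excitation at 400, 440 and 480 nm. Average the two outer readings, and use the ratio only when the middle reading is lower than that average. This rule picks out flattened spectra, though whether it makes pass and fail calls more accurate has yet to be shown.

**If a well breaks the rule:** Keep the stock, since it may be a perfectly good producer. Set a fresh aliquot of supernatant to pH 6.2 and assay it again.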